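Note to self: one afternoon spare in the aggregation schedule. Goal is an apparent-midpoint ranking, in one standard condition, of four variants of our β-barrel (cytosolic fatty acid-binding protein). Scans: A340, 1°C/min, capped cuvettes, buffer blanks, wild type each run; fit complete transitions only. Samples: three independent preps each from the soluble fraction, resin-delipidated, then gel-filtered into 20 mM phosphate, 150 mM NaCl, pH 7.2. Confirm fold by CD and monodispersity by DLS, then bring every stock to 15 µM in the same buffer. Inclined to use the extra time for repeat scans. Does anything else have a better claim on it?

Suppose the four variants separate cleanly by midpoint. What, apart from their sequences, could have ordered them? For a fatty acid-binding protein, the obvious candidate is lipid carried over from expression, since bound ligand stabilizes the barrel and variants may retain different amounts. But every prep is resin-delipidated and then gel-filtered. Some residual lipid is conceivable, yet nothing here suggests failed stripping, and erratic removal would show as disagreement among the three independent preps.

Could an early transition reflect damaged starting material? Misfolded protein or existing aggregates could seed turbidity, but the samples come from the soluble fraction, and CD and DLS address those faults directly. Concentration and heating rate also move aggregation midpoints, and both are fixed, at 15 µM and 1°C per minute. The buffer is shared, phosphate changes pH little on heating, and caps limit evaporation. Wild type in each run would expose drift between days.

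Now suppose the variants look identical, or one gives no transition. A protein can unfold without scattering much light, so turbidity could hide a real difference in folding stability. That would matter for a thermodynamic claim, but the goal is an apparent aggregation ranking in one condition, which is what A340 reports. A variant that has not finished aggregating by the top of the scan will not acquire a spurious midpoint, because only complete transitions are fitted.

The remaining way to get a false tie, or a swapped pair, is ordinary scatter. Aggregation depends on nucleation, and neighboring midpoints may differ by little more than the variation between scans. Repeats help with precisely this, sharpening each prep's estimate and showing how much of the spread comes from the measurement, although the number of independent preps remains three.

Would another salt concentration, a ligand series or a CD melt do more? Each answers a question beyond the stated ranking, and none repairs a gap in it. Spend the afternoon on the repeat scans.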